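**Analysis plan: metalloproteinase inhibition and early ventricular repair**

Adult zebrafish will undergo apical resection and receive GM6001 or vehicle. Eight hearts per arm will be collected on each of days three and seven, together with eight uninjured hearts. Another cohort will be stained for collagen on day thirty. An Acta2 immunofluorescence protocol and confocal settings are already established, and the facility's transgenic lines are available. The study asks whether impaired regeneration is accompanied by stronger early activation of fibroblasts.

**Primary outcomes.** Activation will be judged from fibroblast abundance and from postnb and fn1a/b expression within fibroblasts. Acta2 counts will not serve this purpose. Fibroblasts in this model activate without detectably inducing acta2, and the interstitial Acta2+ cells gained under GM6001 lack a col1a2 reporter. Treating them as fibroblasts could misassign essentially the entire increase.

**Labelling.** We will use col1a2 reporter fish and co-label Acta2, nuclei and fli1a. Cells positive for fli1a will not count as fibroblasts. Endocardium also transcribes col1a2, and endothelial cells make up nearly half of the uninjured ventricle, whereas epicardium and fibroblasts together make up only one or two percent.

**Scoring.** Sections will be accepted if vascular smooth muscle stains for Acta2. After excluding vessel-associated Acta2+ cells, a blinded observer will record approximately 650 cells per heart as reporter-only, Acta2-only, double-positive or negative.

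**Calculation.** The fibroblast share of the Acta2 signal will be the double-positive count divided by the total Acta2+ count. We anticipate a value close to zero but will report whatever we observe. Absent overlap will be checked with tcf21 as a second marker, allowing for its expression in epicardium.

**Comparisons.** With the heart as the unit of analysis, each outcome will be compared between arms on both days and against uninjured hearts.

**Reporting.** Any increase in sections without usable co-labelling will be described as "more interstitial Acta2+ cells of undetermined identity", with a note that such cells lack a fibroblast reporter in this model and do not demonstrate activation. We will not use "myofibroblast-like", infer contractility, or attribute day-thirty collagen to them.

**Limitations.** Existing co-staining evidence covers a single reporter, a single nonspecific inhibitor and seven days. Claims about later stages will require new overlap counts. Fibroblasts that lack Acta2 may still contribute to the scar.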